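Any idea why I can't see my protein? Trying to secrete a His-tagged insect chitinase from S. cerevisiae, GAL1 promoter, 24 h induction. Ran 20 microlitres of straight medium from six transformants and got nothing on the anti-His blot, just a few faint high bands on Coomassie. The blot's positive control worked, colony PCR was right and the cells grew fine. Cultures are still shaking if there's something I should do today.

Most likely it's too dilute to see. S. cerevisiae often secretes well under 1 mg/L, and at 0.1 mg/L your lane holds only 2 ng, possibly smeared out by glycosylation.

Today, take 10 mL from each culture, spin, and keep both medium and cells. Precipitate 1 to 2 mL of medium with 10% TCA for 30 minutes on ice, adding 0.02% deoxycholate first as a carrier. Spin hard, wash with cold acetone and load the lot. If the sample buffer turns yellow, add a little Tris base. Treat a duplicate with Endo H to collapse any smear. Alongside, run about one OD unit of cells, treated with 0.1 M NaOH for five minutes, pelleted and boiled in sample buffer. Include uninduced or empty-vector cells if you have them.

- If it appears in the concentrated medium, secretion works. Scale up the best clone and concentrate by ultrafiltration.
- If it's only in the cells, it is stuck in the secretory pathway or bound to wall chitin, a real possibility for a chitinase. Release from intact cells by an 8 M urea wash suggests wall binding, which deleting any chitin-binding domain should reduce. Otherwise, try 20 °C and a yeast leader such as alpha-factor.
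- If it's in neither, check the induction, because leftover glucose represses GAL1. Pregrow in 2% raffinose, then add 2% galactose. If yours went in with glucose, wash them into fresh galactose medium today.
- If induction was sound, the tag may have been clipped. Assay the medium with a 4-methylumbelliferyl chitin substrate against an empty-vector control, since yeast secretes its own chitinase. Also confirm by sequencing that the tag is in frame and isn't removed with the leader.

Keep the cultures going, top up with 1% galactose, and sample at 48 and 72 hours. If they're in unbuffered minimal medium, add 100 mM phosphate at pH 6, because it becomes acidic enough to damage secreted proteins.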